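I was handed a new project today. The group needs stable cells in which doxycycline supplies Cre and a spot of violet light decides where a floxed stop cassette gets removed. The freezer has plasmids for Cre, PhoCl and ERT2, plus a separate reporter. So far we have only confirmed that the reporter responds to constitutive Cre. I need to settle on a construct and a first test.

My instinct is to hang a cleavable ERT2 on each end of Cre. But then every molecule needs two successful breaks, and that design can photoconvert in stable cells while leaving the reporter off. One ERT2 alone would be too leaky. I can keep two anchors and need just one break by making Cre-PhoCl-ERT2-ERT2, with roughly seven glycine and serine residues between the repeats.

Why the flanked version fails isn't settled, and trimming Cre's beginning might matter. I'll confirm that our copy is full length and leave its N-terminus bare.

Next I have to manage leak, which grows with expression. I'll sort low and high expressers by induced green fluorescence before introducing the reporter, so sorting can't trip it. Then I'll try 2-10 nM doxycycline for 24 hours. Illumination must follow washout promptly, because the protein lasts only about a day.

Red PhoCl won't count as success. I'll score the reporter on day six with neither treatment, each alone, and both. After subtracting the untreated fraction, I'll pick the best light-to-dark ratio among induced conditions that gives us enough cells.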